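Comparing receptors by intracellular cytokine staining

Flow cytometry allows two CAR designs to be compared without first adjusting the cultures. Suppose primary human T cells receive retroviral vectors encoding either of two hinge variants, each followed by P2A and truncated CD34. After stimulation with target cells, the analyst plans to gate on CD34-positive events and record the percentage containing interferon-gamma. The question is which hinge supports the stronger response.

A CD34 gate selects transduced cells, whatever their CAR content. In such T cells, one CD8-hinge CAR that works without P2A-CD34 is poorly expressed with it, even though CD34 stains well. Gating would disguise that loss as a hinge effect.

First examine each exact construct by anti-CD3ζ western blot, loading equal protein from cultures with similar CD34-positive fractions beside an untransduced control. The CAR appears above endogenous CD3ζ. When one CAR band is absent or much fainter, compare both designs without the cassette. When the bands are comparable, proceed with the gated analysis.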